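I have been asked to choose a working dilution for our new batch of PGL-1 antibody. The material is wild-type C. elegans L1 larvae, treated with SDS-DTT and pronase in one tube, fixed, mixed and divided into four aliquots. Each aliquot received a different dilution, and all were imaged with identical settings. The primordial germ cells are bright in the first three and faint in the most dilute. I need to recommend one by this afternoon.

Could the faint sample simply be underdigested? I would worry about that with separately prepared strains, since some open after 7 minutes of pronase and others need 15–30, so each tube must be stopped when fragments and single cells begin increasing. But these larvae shared one digestion and were divided only after fixation. Every aliquot therefore samples the same range of permeability, and I can attribute the fading to dilution. I will compare germ cell signal with background as usual and recommend the most dilute condition that still gives bright, clean granules.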